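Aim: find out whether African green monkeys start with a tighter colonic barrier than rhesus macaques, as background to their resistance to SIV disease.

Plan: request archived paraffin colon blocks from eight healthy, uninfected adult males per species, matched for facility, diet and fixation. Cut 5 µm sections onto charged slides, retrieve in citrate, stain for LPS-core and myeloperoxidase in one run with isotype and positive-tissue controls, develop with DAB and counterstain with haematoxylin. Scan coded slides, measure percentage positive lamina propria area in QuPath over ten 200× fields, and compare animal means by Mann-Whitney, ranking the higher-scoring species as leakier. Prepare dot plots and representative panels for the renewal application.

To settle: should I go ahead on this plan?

Matched fixation, one controlled run and coded slides should give a fair comparison of staining. But would two species with equally tight barriers necessarily stain alike? LPS in the lamina propria reflects what enters, including by normal sampling of the lumen, and how long phagocytes retain it. Myeloperoxidase reflects the cells that reside there or are recruited. Within one species, a rise above the healthy baseline can signal damage. Between species, the baselines themselves may differ, and shared housing does not equalise them.

That matters especially when one species was chosen for its disease resistance. Green monkeys might hold and tolerate microbial products locally behind an intact epithelium. They would then score higher and be called leakier, with every staining control looking normal.

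The ranking should therefore rest on two other measurements. Stain the same blocks for claudin-3 and score the percentage of epithelial length that is broken, over three or four long stretches per animal. Also stain axillary nodes from those animals for LPS to assess spread beyond the gut. Heavy colonic staining with continuous epithelium and clean nodes would indicate local containment.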